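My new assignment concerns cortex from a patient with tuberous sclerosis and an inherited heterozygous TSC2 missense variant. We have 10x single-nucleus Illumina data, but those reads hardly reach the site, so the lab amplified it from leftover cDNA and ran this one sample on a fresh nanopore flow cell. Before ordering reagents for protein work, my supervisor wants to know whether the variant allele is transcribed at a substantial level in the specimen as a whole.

A valid cell barcode on a long read does not prove that the molecule came from that nucleus, whereas finding its barcode and UMI in the short reads supplies separate support. That matters when sorting a mosaic tissue into mutant and normal nuclei. Barcode matching alone can overcall mutants there, possibly through chimeras or tag errors, and I would want short-read-confirmed molecules before naming carrier cell types.

But this variant is inherited, so every lineage carries it, and my question concerns the whole specimen. I am assigning no genotypes to nuclei. A read with the wrong barcode still reports an allele transcribed in this tissue. Demanding an Illumina match would cost me coverage to protect an assignment I never use, so an ordinary allele count will do.

1. I'll align the reads with a splice-aware aligner and keep those that map confidently to TSC2 and span the site with good base quality.

2. I'll confirm that neither primer overlaps the variant, and inspect the alignment for homopolymers or strand imbalance that could distort the base calls.

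3. I'll count both alleles across the sample and calculate variant reads divided by the sum of variant and reference reads. Balanced transcription should give roughly one half. A silent allele should give something near the sequencing background, which I can roughly gauge from the other two bases at that position.

4. I'll collapse PCR duplicates and repeat the count, to make sure that a few heavily amplified molecules aren't driving the answer. I won't interpret small departures from one half.

5. I'll report the fraction and its coverage, noting that nuclear RNA does not establish how stable the transcript is in the cytoplasm or whether it is translated.

If the variant accounts for a substantial share, I can tell my supervisor that the allele is transcribed.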